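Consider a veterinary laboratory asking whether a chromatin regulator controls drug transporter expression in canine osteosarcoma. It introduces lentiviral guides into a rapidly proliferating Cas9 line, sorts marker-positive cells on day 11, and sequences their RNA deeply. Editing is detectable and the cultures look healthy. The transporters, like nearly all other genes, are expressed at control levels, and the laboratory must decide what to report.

Repeat the experiment with harvests on days 3, 4 and 5, and report the existing result as inconclusive until then. Where only one harvest is possible, use day 4, or day 2 for an essential regulator. Collect controls alongside each sample, and look for agreement among three separate guides.

Early collection matters because an edited population can lose a substantial transcriptional response by the end of its first week. Null cells may adapt, or neighbours that retain function may displace them. Sorting enriches only for guide delivery, and deeper sequencing cannot recover a response that has ended.

Expect modest changes even at the right time. When a fraction f of cells is null and a transcript changes r-fold in them, the measured ratio is approximately 1 − f + fr. Complete silencing in 30% of cells thus lowers the pooled level by just 30%.

Fading has not been found consistently across laboratories, and a stable protein can delay the response. Verify the window locally by following protein loss and expression through both early and late harvests.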